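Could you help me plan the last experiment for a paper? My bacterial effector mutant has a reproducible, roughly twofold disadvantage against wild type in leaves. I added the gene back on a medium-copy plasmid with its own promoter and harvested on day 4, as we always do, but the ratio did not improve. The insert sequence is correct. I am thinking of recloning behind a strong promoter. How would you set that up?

Keep your present construct and run the infection for longer first. Even with the native promoter, a plasmid can show no benefit on day 4, little or none around day 7, and apparently full rescue by day 14. Strong constitutive expression can impair even wild type, so recloning could add a problem.

1. Follow wild-type growth in your host. Choose harvests during rapid growth, at the start of the plateau and in the late, symptomatic plateau. For Pseudomonas syringae infiltrated into bean at 5 × 10⁴ CFU/ml, use days 4, 7 and 14.

2. Commit now to the last harvest as your primary endpoint, and inoculate enough plants to get there. This is the change that matters most.

3. Set up separate 1:1 competitions of the mutant and the complemented mutant against wild type. Plate the inocula, then sample both competitions on every date, with at least three replicates in each of three experiments.

4. Include an empty-vector control and measure plasmid retention, so that you know whether the late samples are sound.

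5. Compute CI = (test/wild type recovered) ÷ (test/wild type inoculated), and do the statistics on the log of this competitive index.

6. For each date, confirm that the mutant is still attenuated, then compare the complemented strain with it. No significant gain means no detectable rescue. A gain that leaves CI below 1 is partial rescue, and a gain that leaves it indistinguishable from 1 is consistent with full rescue. Show confidence intervals, since noise can also hide a difference from 1.

7. If rescue never appears, compete wild type with and without the construct in leaves and rich medium. A penalty in medium points to general burden, and one only in leaves points to an infection-specific effect. Then try independent deletions and single-copy chromosomal complementation.

Treat day 14 as a starting point, because the evidence is narrow and the cause of the lag is untested. If your defect proves temporary, test rescue while it lasts.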